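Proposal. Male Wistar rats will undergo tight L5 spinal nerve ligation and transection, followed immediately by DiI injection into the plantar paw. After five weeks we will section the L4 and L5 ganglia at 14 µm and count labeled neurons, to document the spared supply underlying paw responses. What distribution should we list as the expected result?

Review. The dye persists in the skin, so it will report connections formed long after the operation. Since cut peripheral axons can regrow, the wiring at harvest may differ from the wiring the surgeon left. Here, returning L5 fibers could pick up dye. If you predict an empty L5 ganglion, you may discard those animals as surgical failures and overstate the spared supply.

Expect plentiful L4 labeling and probably some in L5, depending on your technique. L5 axons can circumvent a secure ligature, conducting from the sciatic nerve by two weeks and reaching the paw by three to four. Before removing the ganglia, search ventral to the knot under a dissecting microscope for a translucent or whitening strand. Retain animals with labeled L5 neurons, and state that their paw responses may involve both spared and regenerated afferents.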